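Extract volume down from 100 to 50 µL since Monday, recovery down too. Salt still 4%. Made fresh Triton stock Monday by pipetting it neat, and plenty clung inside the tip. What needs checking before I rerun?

Check the Triton stock first, as it's very probably too weak. Whatever stayed in the tip never reached the solution, and less surfactant gives both a smaller phase and lower recovery. Half the extract volume suggests roughly half the intended strength.

Remake it by weight rather than topping it up. For 10% w/v, weigh 5.00 g directly into a beaker, stir gently with about 40 mL of cold water until fully dissolved, then rinse into a flask and make up to 50 mL once the foam settles. If your recipe is 10% v/v, use about 5.3 g. Look for clear gel on the bottom, because undissolved Triton also leaves the stock weak, and confirm that the bottle is your usual type of Triton.

Before using real samples, extract duplicate spiked blanks with Monday's stock and the new one side by side. A matching tube holding 100 µL of water makes a handy volume reference. If the new stock restores about 100 µL and your usual recovery, go ahead with the rerun.

If both come out low, separation is probably incomplete. Check the bath with a thermometer, confirm the incubation and spin times, and make sure the centrifuge hasn't been left on a cold setting, which lets the surfactant redissolve. If the volume returns but recovery doesn't, check the sample pH and spiking solution.

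Flag everything extracted with Monday's stock, and re-extract it alongside fresh calibrators and QCs. A volume correction won't rescue those results, because recovery changed too.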